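When you flocculate PEG-grafted polystyrene particles with free polyethylene glycol (PEG), short chains of 2–8 kDa appear to need far more polymer by mass than 100 kDa chains, perhaps 40–50 times as much at room temperature. A trial series built around a modest increase over the long-chain dose could therefore stay entirely dispersed. Separate onsets for 2 and 8 kDa PEG are not established, so include lower doses too.

For dilute, roughly 200 nm particles grafted with 2 kDa PEG, in water at 20 °C, a few mg/mL of 100 kDa PEG causes clustering, and higher doses cause phase separation. Onset also depends on particle concentration. These flocs redisperse at 40–50 °C and form again at 70–80 °C, so control the temperature. The room-temperature flocs come from depletion, since warming would strengthen hydrophobic bridging rather than undo it.

Depletion is the likely mechanism for short chains too. Why they would need so much more is not established, although one possibility is that they penetrate the grafted layer, whose repulsion masks their attraction.

If you have already measured onset for the same polymer, particles and conditions, use that value. Otherwise, find it with a wide dose series, and do the same for other particles, coatings or chain lengths, where the factor may differ.

Prepare a 300 mg/mL stock of short PEG, so that 1:1 mixing reaches 150 mg/mL. At your working particle concentration and 20 °C, test final concentrations of 0, 15, 40, 80 and 150 mg/mL. Alongside these, run 100 kDa PEG at 1, 3 and 6 mg/mL as a positive control.

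Score every sample by both microscopy and sediment. Short chains may separate and settle quickly, but looking only for sediment could miss a lower onset. Allow up to two weeks, since long-chain samples can take that long to equilibrate. Dilute any flocs below onset to check that they are reversible.

If 15 mg/mL already clusters while the polymer-free sample stays dispersed, no large multiplier is needed. If only the long-chain control flocculates, the first thing to try is more short PEG, up to about 300 mg/mL from a stronger stock. Above all, make your first short-chain series span 15 to 150 mg/mL, then refine around the lowest dose that clusters.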